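A bovine light-chain species and an antibody fragment of nearly the same size: I've been reading how these leave a size-exclusion column together when the fragment is purified from plasma. Even a symmetrical peak can flatter the product's purity.

I also read that edited malaria parasites can retain Cas9, the editing enzyme, bearing the same tag as their target protein. A probable Cas9 fragment then overlaps a similarly sized target on blots, disguising complete loss as partial. Both measurements lump together whatever they can't resolve.

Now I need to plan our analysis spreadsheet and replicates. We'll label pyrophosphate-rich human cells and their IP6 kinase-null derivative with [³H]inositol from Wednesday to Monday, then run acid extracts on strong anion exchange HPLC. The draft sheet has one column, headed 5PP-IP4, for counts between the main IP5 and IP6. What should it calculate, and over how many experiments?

That column would be my mixed peak, overstating 5PP-IP4 and understating its loss, and replication won't cure it.

Going by the one line with a known pattern, I have two intruders. An earlier peak, I(2,3,4,5,6)P5 or its enantiomer, rises in the knockout and can be resolved. The 5PP-IP4 peak falls strongly, even without any treatment, but keeps an unidentified remnant that seems to co-elute.

I'll therefore collect fine fractions and give the peaks separate columns, with boundaries set by standards. Each gets divided by lipid counts, then by that week's wild type, over at least three independent labellings. With R as the ratio at the 5PP-IP4 position, I'll report 1 − R as the kinase-dependent share, noting that it's an underestimate if the contaminant rises too.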